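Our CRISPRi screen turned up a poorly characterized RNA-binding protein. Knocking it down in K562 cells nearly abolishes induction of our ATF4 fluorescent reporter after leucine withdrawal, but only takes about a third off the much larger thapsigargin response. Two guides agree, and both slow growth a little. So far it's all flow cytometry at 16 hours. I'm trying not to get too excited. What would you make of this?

It could be a real GCN2 pathway factor, but first exclude two likelier explanations.

- Knockdown may dampen all ATF4 responses, with strong thapsigargin stress masking the defect. Titrate thapsigargin to match the leucine response in control cells and see whether selectivity survives.
- Slower growth may reduce leucine demand, or starved knockdown cells may struggle to make reporter. Compare unrelated guides that slow growth similarly, and try histidinol in complete medium.

A reporter weakly induced by starvation may also read as baseline while endogenous ATF4 is only partly reduced. Whether yours does is uncertain, so blot ATF4 alongside flow under both stresses.

Then blot phospho-GCN2, phospho-eIF2α and endogenous ATF4 after one, two and four hours without leucine, using GCN2 knockdown as a benchmark. Losing GCN2 phosphorylation points to sensing, while losing only ATF4 points downstream. If the defect is early, selective at matched stress and rescued by cDNA, get excited.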